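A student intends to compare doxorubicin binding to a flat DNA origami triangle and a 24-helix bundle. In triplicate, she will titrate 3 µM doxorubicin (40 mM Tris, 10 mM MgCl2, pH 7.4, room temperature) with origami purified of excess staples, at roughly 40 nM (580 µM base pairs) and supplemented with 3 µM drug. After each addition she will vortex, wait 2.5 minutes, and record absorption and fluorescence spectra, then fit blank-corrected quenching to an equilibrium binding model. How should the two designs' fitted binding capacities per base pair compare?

The detail to weigh is the 2.5-minute wait. The triangle exposes nearly all its helices, whereas the bundle has interior ones, so slow access could make the bundle appear to bind less. However, the bundle is only roughly 15 nm across, with water-filled channels between its helices. Doxorubicin diffuses that far in about a microsecond, and intercalation exchanges on a timescale of seconds or less. Even with substantial slowing from repeated binding, 2.5 minutes after vortexing should be ample.

Both designs are essentially B-form DNA in the same buffer, so magnesium competition affects them alike. Removing excess staples eliminates a competing binder, and including 3 µM drug in the titrant keeps total doxorubicin constant. Crossovers may restrict unwinding locally, but both structures contain them, and any difference should be modest.

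The fitted capacities per base pair should therefore be about the same, roughly one doxorubicin per two to three base pairs, with nearly overlapping quenching curves when plotted against base-pair concentration.

For the absolute value, she should check the stock conversion. A concentration of 580 µM at 40 nM implies 14,500 base pairs per object, about twice a standard M13 origami, so the figure may refer to nucleotides. If so, correcting it would double both fitted capacities and leave the two designs equally matched.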